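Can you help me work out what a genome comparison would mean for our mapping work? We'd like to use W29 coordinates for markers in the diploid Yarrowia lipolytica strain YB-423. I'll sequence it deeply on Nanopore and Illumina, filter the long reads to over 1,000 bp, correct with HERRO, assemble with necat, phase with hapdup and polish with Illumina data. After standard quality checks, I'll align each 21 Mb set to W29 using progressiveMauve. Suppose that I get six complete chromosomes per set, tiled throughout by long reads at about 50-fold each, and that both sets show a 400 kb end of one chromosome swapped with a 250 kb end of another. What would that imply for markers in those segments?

Let's draw the two W29 chromosomes and swap their tips, then ask whether our assembly could have invented that picture. Hapdup builds both haplotypes from one starting assembly, so both could inherit a misjoin, or a heterozygous rearrangement could appear homozygous. But a misjoin would leave a break in read support, and a heterozygous swap would leave about half the reads clipped at each junction. Continuous tiling at about 50-fold per set argues against both. A repeat longer than our reads could still fool us, but Yarrowia transposons are generally only several kilobases long, so deep Nanopore data should span them with unique sequence on either side.

We would therefore read this as a reciprocal translocation relative to W29, carried on both homologues, without knowing which lineage changed. Markers in those roughly 650 kb, about 3% of the genome, keep their identity and internal order, but belong to the other chromosome in YB-423. W29 coordinates would mispredict their linkage and any distances across the breakpoints, and amplicons spanning a W29 breakpoint would fail. We should remap those markers onto our assembly and keep W29 positions as cross-references. The swap should not disturb meiosis within YB-423, but crosses to a strain with the W29 arrangement should show linkage between the two chromosomes and reduced spore viability.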